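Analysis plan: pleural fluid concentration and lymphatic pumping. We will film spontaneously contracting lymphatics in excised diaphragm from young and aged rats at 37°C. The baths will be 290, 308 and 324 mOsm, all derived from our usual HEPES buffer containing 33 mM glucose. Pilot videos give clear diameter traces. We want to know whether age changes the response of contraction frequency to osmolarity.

Osmolarity will be set with mannitol. Sorbitol can itself slow these vessels by a fifth to a half, and because its dose would rise with osmolarity, baseline normalization could not remove its effect.

1. In each age group, compare frequency at our working glucose levels and about 5 mM, since high glucose can suppress contractions. Proceed only with non-suppressive levels.
2. Fix salts and 16.5 mM glucose, adding 1, 16.5 or 33 mM mannitol for the three baths. Confirm by osmometer. Lower glucose would need separate validation.
3. At 308 mOsm, record 5 minutes in glucose-only buffer and 20 in the mannitol control. Agreement with vessels left in glucose-only buffer defines the usable window, expected to be about 20 minutes.
4. Equilibrate without mannitol, because all exposure counts toward that window. Record 5 minutes in the mannitol control, then up to 15 in one test bath per specimen.

We will compare ages using minute-by-minute frequency relative to baseline and time-matched mannitol controls, reporting peak and late responses separately.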